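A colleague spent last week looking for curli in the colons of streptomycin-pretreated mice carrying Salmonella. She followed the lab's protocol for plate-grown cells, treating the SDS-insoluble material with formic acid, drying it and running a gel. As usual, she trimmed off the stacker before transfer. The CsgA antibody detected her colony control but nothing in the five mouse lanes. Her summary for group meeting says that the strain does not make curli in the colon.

That conclusion is premature. Tissue curli can withstand a single acid exposure and remain in the wells, which she threw away. Colonies depolymerize more easily, so her control does not settle the matter. She should put new pellets through three successive rounds of fresh 90% formic acid (500 µL, in a hood), freezing (−80°C, 1 hour) and acid-compatible lyophilization (24 hours). She should then blot with the wells attached, beside uninfected colon, looking for monomer at 15–17 kDa and dimer. Specific staining only in a well calls for additional rounds before scoring.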